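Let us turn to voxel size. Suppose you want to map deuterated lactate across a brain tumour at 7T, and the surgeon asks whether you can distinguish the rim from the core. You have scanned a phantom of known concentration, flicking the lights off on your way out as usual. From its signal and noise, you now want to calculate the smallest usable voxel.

That voxel volume scales with your noise, and dark lamps may still contribute noise because their power supplies can stay live. Flicking the switch back and forth cannot expose interference present in both positions. So have facilities locate the lighting breaker, perhaps in the technical room, and approve switching it. Measure deuterium noise repeatedly at fixed settings with lamps lit, switched off and isolated at the breaker. Breaker-off is your reference. No general gain is established, but unless the ordinary switch matches it, rescan the phantom with the breaker off, size your voxels from that, and scan patients likewise.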